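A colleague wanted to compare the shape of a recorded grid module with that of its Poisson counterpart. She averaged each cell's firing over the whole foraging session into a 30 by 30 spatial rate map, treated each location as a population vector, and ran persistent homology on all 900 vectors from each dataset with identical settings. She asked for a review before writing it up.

The comparison can go ahead. Trouble arises when individual time points are selected, because recordings show their torus best at highly active moments and non-oscillating Poisson cells at random ones. That would call for both selections and an oscillating control. Here, each vector is a session average and every vector is used, so there is no choice of moments to favor either dataset. She should check for two long H1 bars coexisting with one long H2 bar, compare them against shuffles, and describe the result as the topology of the rate maps.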